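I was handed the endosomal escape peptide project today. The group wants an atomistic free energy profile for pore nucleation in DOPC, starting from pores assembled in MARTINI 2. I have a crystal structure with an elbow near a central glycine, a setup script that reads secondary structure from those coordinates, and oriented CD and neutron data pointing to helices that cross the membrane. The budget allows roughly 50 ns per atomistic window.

What can relax in 50 ns? Side chains and water can, but a peptide wedged into a pore as a U may need microseconds. Whatever I build is essentially what I will measure.

That makes the script my main concern. If it calls the elbow a turn, the helical dihedrals disappear there, and one residue is enough to let the chain fold back. Folded chains support the pore poorly, so I could overshoot by tens of kJ/mol without seeing any drift.

Our membrane data describe the state I need. I will set every residue to helix and let the atomistic model recover the elbow if it wants to.

Then I will allow 5 µs at a nucleation coordinate of 0.7 for lining, open the pore gradually, and give each window 500 ns before conversion. I need three independent builds and a peptide-free reference.

The evidence for this choice is thin, and other labs do not all agree. I will check by scoring shapes and tilts at both resolutions, and add a separately reported hinged build if time permits.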